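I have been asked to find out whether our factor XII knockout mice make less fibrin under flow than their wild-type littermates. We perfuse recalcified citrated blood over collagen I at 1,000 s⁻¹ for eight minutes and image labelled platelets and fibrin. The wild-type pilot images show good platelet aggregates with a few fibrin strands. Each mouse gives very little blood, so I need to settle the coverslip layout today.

Those few strands worry me, because a knockout can only lose what the wild type makes. I need tissue factor (TF) on the surface. That sounds like bypassing factor XII, but in human blood at this shear, fibrin on immobilised TF can remain partly dependent on factor XIIa, giving a larger absolute loss than collagen alone.

I will coat paired collagen spots at 50 µg/mL, overlay the downstream one with about 500 pM TF, and make that my primary readout. Using wild-type blood, I will adjust TF until fibrin accumulates mainly between four and eight minutes.

For each surface, I will calculate Δ = wild-type coverage − knockout coverage, then report Δ(with TF) − Δ(without TF) alongside the baselines. Percentages would mislead on nearly empty collagen.

The human evidence is thin, laboratories disagree, and mice may differ. Before using any knockouts, I will therefore check that corn trypsin inhibitor, a factor XIIa blocker, lowers wild-type fibrin on the TF spot, starting with 40 µg/mL at collection. If it does nothing, I will revisit the TF density.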